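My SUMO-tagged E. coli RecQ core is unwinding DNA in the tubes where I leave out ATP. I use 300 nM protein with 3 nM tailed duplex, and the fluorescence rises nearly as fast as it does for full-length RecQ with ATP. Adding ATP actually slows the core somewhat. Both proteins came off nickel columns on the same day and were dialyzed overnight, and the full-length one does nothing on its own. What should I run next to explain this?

Most people would hunt for a nuclease first, but start by checking whether your core brought its own nucleotide. It may retain some that full-length RecQ loses, and neither speed nor inhibition by ATP excludes that. The precedent is slim, so test it.

Measure both proteins' A260/A280 against dialysis buffer. Clean protein reads around 0.6, and roughly 1 suggests nucleotide or nucleic acid. Keep changing the buffer until the core levels off near 0.6, and check it by SDS-PAGE. Then assay equal amounts from before and after, with and without ATP. A newly acquired need for ATP supports carryover. Pursue nucleases or passive melting if unwinding persists unaided.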